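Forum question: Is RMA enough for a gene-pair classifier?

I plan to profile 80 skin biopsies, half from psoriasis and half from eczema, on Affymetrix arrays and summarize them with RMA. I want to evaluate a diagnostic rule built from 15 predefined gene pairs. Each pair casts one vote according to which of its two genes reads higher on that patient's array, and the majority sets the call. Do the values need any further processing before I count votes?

Best answer: Count the votes directly from your RMA values.

There is a leftover problem that matters in other analyses. Even after RMA, an array can read slightly high in one part of the intensity range and slightly low in another, relative to its neighbours. When you test a gene by comparing its values across arrays, that skew inflates variance, conceals real differences and creates false ones. For such a test, you would plot log differences against average log intensity, then remove any bend with a lowess curve for each array, fitted to a shared set of rank-invariant probe sets.

Your rule, however, asks only which of two genes is higher within one array. A smooth distortion that stretches or compresses the intensity scale while preserving its order cannot alter that answer. The brighter gene remains brighter, so all 15 votes and the resulting call stay the same.

Keep the standard preprocessing, classify the 80 biopsies and score the calls against the clinical diagnoses.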